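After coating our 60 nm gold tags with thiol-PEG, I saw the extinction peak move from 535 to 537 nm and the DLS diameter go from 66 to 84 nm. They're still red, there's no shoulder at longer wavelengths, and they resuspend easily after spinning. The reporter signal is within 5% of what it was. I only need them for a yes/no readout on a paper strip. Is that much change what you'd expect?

Yes, that's just what I'd expect from a successful PEG coating. The 2 nm red shift fits a small change in refractive index at the gold surface, and the 18 nm diameter increase means a hydrated layer about 9 nm thick, which is reasonable for PEG of a few kilodaltons.

The red colour, absent shoulder and easy resuspension all indicate stable particles, and a 5% change in reporter signal is within ordinary measurement scatter.

Go ahead and run a positive and a blank strip in your actual running buffer. If the tags flow cleanly and the two are easy to tell apart, you're done.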